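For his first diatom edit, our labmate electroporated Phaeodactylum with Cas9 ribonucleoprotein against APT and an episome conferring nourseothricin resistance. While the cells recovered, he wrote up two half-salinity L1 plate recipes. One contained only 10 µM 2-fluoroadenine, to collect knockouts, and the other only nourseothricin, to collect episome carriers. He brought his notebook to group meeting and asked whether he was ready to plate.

The main correction is that his 2-fluoroadenine plates should also contain adenine at 5 µg/ml. As written, they will select properly but return substantially fewer knockouts than they could. The pathway gives no hint of this, because cells without APT have lost adenine salvage and can synthesize their own purines. Even so, the supplement improves their recovery while unedited cells remain suppressed. Its toxicity to wild-type cells is no reason to withhold it from plates meant to kill them.

That toxicity does matter on the nourseothricin plates, where many desired transformants retain APT. Any adenine there should be lower, and 1 µg/ml is a working compromise.

He should plate after about two days of recovery, wait a minimum of two weeks, and check both alleles in restreaked colonies. These doses are not established optima, and support for the improvement is still narrow. To gauge it, he can spread equal portions on 2-fluoroadenine with and without adenine, alongside guide-free cells, then multiply each colony count by its confirmed edited fraction and divide by cells plated.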